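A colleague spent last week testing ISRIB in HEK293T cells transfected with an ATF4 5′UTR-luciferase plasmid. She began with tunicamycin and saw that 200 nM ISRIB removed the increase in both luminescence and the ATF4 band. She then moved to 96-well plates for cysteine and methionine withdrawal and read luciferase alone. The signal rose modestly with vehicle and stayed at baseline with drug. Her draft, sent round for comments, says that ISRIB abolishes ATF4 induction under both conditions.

Validating a reporter once under ER stress and then using it everywhere is common practice, but here it can overstate inhibition. During cysteine/methionine withdrawal, ISRIB can erase reporter induction while leaving an ATF4 band between the fed and starved levels. Her modest rise in luminescence also gave little room to detect a remaining response.

She should repeat the withdrawal with fed and starved cells, each with and without ISRIB, and collect luciferase and blot samples together. A tunicamycin pair belongs in the same run. After inspecting fold induction, she should calculate (S − I)/(S − U) for each assay, using the starved signal S, the drug-treated starved signal I, and the fed signal U. The ratio is unreliable if S − U is near the replicate scatter.

The draft should list both values and rest its protein claim on the blot. If tunicamycin is blocked, a surviving starvation band does not indicate inactive drug. This mismatch is unexplained and known from only one line and dose, so her own samples must establish its size.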